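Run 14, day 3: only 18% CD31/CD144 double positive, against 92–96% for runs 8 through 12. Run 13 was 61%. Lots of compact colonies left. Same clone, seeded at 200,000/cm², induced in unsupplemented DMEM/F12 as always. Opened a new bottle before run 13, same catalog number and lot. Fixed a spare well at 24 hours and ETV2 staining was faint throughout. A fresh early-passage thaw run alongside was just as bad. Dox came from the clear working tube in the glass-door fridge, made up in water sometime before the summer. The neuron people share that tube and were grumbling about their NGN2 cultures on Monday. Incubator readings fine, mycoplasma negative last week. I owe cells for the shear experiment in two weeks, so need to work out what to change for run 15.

The dox has most likely gone off, so make it fresh for run 15. It degrades in water over months, faster in light, and that fits the progressive decline, the faint ETV2 and the NGN2 trouble from the same tube. The compact colonies are probably iPSCs that never induced.

Dissolve doxycycline hyclate powder at 1 to 2 mg/mL in sterile water, filter it, and freeze single-use aliquots at −20 °C in the dark. If the powder is also old, borrow some that is working elsewhere and order more today.

Start run 15 at full scale as soon as you have cells, using your usual dose and changing nothing else. Add a few small wells alongside:

- Give one the old dox and one no dox. Strong nuclear ETV2 at 24 hours in a spare fresh-dox well, with faint staining from the old tube, confirms the cause.
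- Try fresh dox in a different bottle of DMEM/F12. The new bottle fits the timing, but it's a distant second given the same lot and the neuron problems. If only this well recovers, replace the medium.
- Try fresh dox at twice the usual dose, to see whether your standard concentration is marginal.

Set these up in duplicate so you can stain at 24 hours and still run flow on day 3. The early-passage thaw failing too makes silencing unlikely, so I wouldn't spend time recloning. If ETV2 stays faint everywhere, recheck the dilution and repeat with another lab's working dox and medium.

Two weeks should leave room for a second attempt, depending on how long the cells need to form a monolayer before shear. Keep a plate of iPSCs ready so you can restart as soon as you see a poor stain, and don't use runs 13 or 14, as leftover iPSCs will disrupt the monolayer. Tell the neuron people today, and pull the shared tube once you've saved enough for the comparison.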